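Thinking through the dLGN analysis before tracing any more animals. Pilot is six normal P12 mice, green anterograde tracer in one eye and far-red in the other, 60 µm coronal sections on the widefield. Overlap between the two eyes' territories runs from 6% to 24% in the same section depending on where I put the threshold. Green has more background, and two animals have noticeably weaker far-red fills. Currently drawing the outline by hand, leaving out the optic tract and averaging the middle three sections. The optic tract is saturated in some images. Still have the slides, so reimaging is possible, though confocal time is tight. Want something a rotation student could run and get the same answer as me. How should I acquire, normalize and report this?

Use the variance of the pixelwise log ratio between channels as your main measure (Torborg and Feller, 2004). It needs no signal threshold, and widefield is adequate for comparing groups imaged identically.

1. Reimage at 10x in 16-bit with flat-field correction. Set exposures by a fixed rule, such as the brightest dLGN pixels reaching 70% of camera range. Tract saturation matters only if it flares into the nucleus.
2. Keep the middle three sections, defined by anatomical landmarks. Draw outlines blind, excluding the tract, and save them.
3. Subtract each channel's background, measured in nearby unlabeled thalamus, then normalize to its 99th percentile within the outline.
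4. Set exclusion criteria now for patchy fills and low signal relative to background noise. Check the two weak animals against them, since scaling can't rescue either problem.
5. Script R = log10(ipsi/contra), with a fixed small floor to avoid zeros. Higher variance means stronger segregation. Average to one value per animal.
6. Report that variance, the R histograms, and overlap across a range of thresholds.

Have the student analyze all six independently to check agreement. Spend your confocal time on one strong and one weak fill to see how much haze inflates overlap, and swap dyes between eyes in half the future animals.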